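Skimming, I would have said that when the nuclease inhibitor mirin restores reversed DNA replication forks in BRCA-deficient cells, those forks must normally be degraded. But mirin also suppresses gaps left by a competing restart pathway, and may steer extra forks into reversal. One drug touches two processes, and the famous one gets all the credit.

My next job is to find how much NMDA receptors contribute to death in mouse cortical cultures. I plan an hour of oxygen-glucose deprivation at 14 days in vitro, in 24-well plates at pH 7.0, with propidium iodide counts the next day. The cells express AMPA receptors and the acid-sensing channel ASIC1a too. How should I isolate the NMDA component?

Any antagonist leaves me subtracting treated from untreated, and that difference includes everything the drug changes. For mirin I can read AP5, and for the competing pathway, ASIC1a. The L-isomer in DL-AP5 is known to potentiate this channel near pH 7.0, as glutamate does. Unlike mirin's side effect, that would oppose rescue, so I might underrate NMDA receptors, though such cancellation hasn't been shown directly.

I'll use pure D-AP5 at 50 µM and match pH within 0.02 units after adding drugs. Even blockers that leave the channel alone can raise extracellular glutamate during deprivation and worsen ASIC-dependent death, so I'll measure glutamate in the medium. I'll also run vehicle and D-AP5 with and without 100 ng/mL psalmotoxin-1, an ASIC1a inhibitor. Protection seen only with the inhibitor would suggest a masked NMDA contribution.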